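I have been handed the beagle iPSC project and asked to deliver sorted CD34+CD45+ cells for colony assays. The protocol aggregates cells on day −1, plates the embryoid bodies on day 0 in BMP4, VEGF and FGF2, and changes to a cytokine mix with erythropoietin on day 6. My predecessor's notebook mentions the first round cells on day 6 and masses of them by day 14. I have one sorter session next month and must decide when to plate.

What catches my eye is that round cells appear on the very day of the medium change. Blood cells are already emerging, so I should not give the cytokines a week to work. In this system, double-positive cells are most evident on days 6–7 and can disappear by day 9. Those masses on day 14 were probably mostly erythroid.

I will plate three sets, eight, seven and six days before my session, and put most wells into the day 7 set. The timing is known from only one protocol and apparently one line, so I will try to stain spare wells daily on days 5–9 beforehand. My yield will be viable cells per well times the double-positive fraction.

As untested precautions, I will keep the floating cells at the day 6 change and pool them with the gently dissociated adherent layer at harvest. I will sort live, single cells carrying both markers. If I need more, I will plate more wells. I will score colonies after 14 days and call the cells primitive-like progenitors.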